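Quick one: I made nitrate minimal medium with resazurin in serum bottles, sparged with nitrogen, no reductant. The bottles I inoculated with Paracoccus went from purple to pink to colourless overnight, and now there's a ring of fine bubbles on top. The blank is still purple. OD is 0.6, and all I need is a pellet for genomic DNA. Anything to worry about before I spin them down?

No, that all sounds like a healthy denitrifying culture, so go ahead and spin them down. The cells used up the residual oxygen and reduced the resazurin to pink resorufin and then to its colourless form. The blank stays purple because sparging alone doesn't reduce the dye. The bubbles are almost certainly nitrogen, perhaps with some nitrous oxide and CO2.

- Vent each bottle with a sterile needle before removing the crimp, since it may be under pressure. Wear eye protection and keep the needle in the headspace.
- Harvest in air. About 2 to 4 mL at OD 0.6 suits one spin column, and 5 minutes at 8,000 × g should pellet it.
- Ignore any return of the pink colour, which is just the dye reoxidising. If the medium has any precipitate or the pellet is tinted, wash once in PBS or TE.
- Use your kit's Gram-negative protocol with proteinase K and RNase A. If the DNA is for long reads, use a high molecular weight method with wide-bore tips and no vortexing.

Harvest today if you can, and freeze the drained pellets at −20 °C if you aren't extracting straight away. A spare pellet or two will save you setting up bottles again if you need more DNA.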